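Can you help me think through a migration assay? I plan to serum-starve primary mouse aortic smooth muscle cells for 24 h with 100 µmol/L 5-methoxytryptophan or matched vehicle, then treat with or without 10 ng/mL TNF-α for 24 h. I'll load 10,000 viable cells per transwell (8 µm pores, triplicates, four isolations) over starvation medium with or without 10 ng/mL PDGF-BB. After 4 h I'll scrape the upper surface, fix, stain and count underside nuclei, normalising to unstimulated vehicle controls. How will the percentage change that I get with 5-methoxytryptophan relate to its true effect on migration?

Your count depends on how many competent cells you load and what fraction cross in four hours, so I would first consider whether toxicity could imitate inhibition. Loading equal numbers of viable cells corrects for death or altered growth during the 48 hours of pretreatment. To produce a false 30% reduction, about 30% more of the treated cells would have to die or fail to attach shortly after passing your viability check. That is unlikely, because TNF-α at 10 ng/mL generally activates rather than kills these cells, and 100 µmol/L 5-methoxytryptophan is not an obviously cytotoxic exposure. Division adds little either, since four hours is short against a cell cycle of roughly a day or more in cells that have also been starved.

The other concern is a ceiling that compresses differences. Assuming a standard 6.5 mm insert, you have about 0.33 cm² of membrane and roughly 30,000 pores for 10,000 cells, so pores should not be limiting. Attachment takes perhaps the first hour, leaving time for some cells to cross, but usually not enough to exhaust the upper population. The PDGF gradient will weaken, but diffusion across millimetres of medium takes many hours, and so few cells will consume little of the several nanograms below. A useful gradient should therefore last throughout.

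I would expect your percentage change to track the true effect of pretreatment on four-hour transmigration reasonably closely, in both direction and size. Dividing by the unstimulated vehicle control preserves the ratios between groups. Just compare 5-methoxytryptophan with vehicle under the same TNF-α and PDGF conditions within each isolation. For example, a fall from 400% to 280% of control is a 30% reduction in total migration, or a 40% reduction in the stimulated increment if the baseline stays at 100%, so state which you are reporting.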